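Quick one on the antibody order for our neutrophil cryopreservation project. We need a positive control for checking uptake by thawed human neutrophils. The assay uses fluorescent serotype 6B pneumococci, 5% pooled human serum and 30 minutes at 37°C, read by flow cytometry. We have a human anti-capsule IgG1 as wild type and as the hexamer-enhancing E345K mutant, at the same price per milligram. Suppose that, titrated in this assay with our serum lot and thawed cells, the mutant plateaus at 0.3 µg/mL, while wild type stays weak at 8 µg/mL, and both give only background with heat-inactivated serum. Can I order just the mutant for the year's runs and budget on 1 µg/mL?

A positive control has to give a strong, repeatable signal when your thawed cells are competent, and your titration would have tested that with the relevant bacteria, serum and cells. The gap between the antibodies also makes mechanistic sense. E345K favours IgG hexamer formation on the bacterial surface, which recruits C1q and promotes C3 deposition, whereas wild-type IgG1 can do this poorly on a capsule.

Could the mutant be producing signal for the wrong reason, by clumping bacteria or sticking them to cells? Simple antibody-driven agglutination should survive heat inactivation of the serum, so the fall to background argues against it and fits complement-dependent opsonisation. That does mean the control says little about Fc receptor function on its own, but you are checking uptake in active serum, and wild type gives no signal in inactivated serum either. Keeping it would add no useful coverage. Distinguishing attached from internalised bacteria is a property of the flow readout and would not change which antibody you buy.

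As for the dose, 1 µg/mL is about three times the concentration at which the response levels off. That leaves room for ordinary variation in pipetting, bacterial numbers and donors, without being an extreme excess. A saturating dose could hide small differences in opsonisation, but here you want opsonisation to be ample so that poor uptake points to the cells. Complement activity varies between serum pools, but you have titrated with your own lot. At equal price per milligram, wild type would cost at least eight times as much per well for a weaker control.

Yes, order just the mutant and budget on 1 µg/mL for the year's runs. Given that titration, I am confident it is the right positive control for this assay.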